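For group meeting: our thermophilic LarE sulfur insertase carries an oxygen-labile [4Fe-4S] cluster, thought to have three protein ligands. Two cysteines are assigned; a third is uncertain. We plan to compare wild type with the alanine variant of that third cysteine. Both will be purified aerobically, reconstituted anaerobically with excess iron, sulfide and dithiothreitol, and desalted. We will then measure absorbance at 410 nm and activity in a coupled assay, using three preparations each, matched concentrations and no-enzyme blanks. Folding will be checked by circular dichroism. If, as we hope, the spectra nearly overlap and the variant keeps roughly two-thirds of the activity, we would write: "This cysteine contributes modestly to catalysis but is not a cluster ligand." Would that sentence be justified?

I want to know whether a true ligand could be removed and still give these results. Three preparations and matched concentrations cover reproducibility, and the blanks cover enzyme-independent signal. Circular dichroism addresses gross misfolding, though it would not, in the far ultraviolet, reveal a change at one iron.

What does absorbance at 410 nm tell me? It is a broad sulfur-to-iron charge-transfer band, useful for estimating cluster content but insensitive to the identity of a single ligand. Nearly overlapping spectra would suggest similar amounts of iron-sulfur material, without establishing the same coordination.

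Would losing a ligand necessarily prevent cluster binding? Going from three protein ligands to two sounds severe, but these clusters are rebuilt with excess iron, sulfide and dithiothreitol. Those conditions favor assembly even at a weakened site. Alanine leaves room for an outside ligand, and dithiothreitol or hydrosulfide could replace the missing thiolate with little spectral change. Desalting removes free small molecules but need not remove coordinated ones. A stable thermophilic fold could help hold such a cluster in place.

Does the activity rule that out? I don't think so. A chemically rescued cluster could still transfer sulfur, and a coupled assay can understate a defect if another step limits the rate. Two-thirds activity therefore fits either a nonligand cysteine or a ligand whose loss is tolerated after reconstitution. Nor does the missing third establish a catalytic contribution, since it could reflect fewer competent clusters or faster cluster loss during the assay.

Both halves of the sentence are thus unsupported. Simply omitting dithiothreitol would leave sulfide available as a substitute. Anaerobic purification without reconstitution could expose weaker binding, but cluster loss would still not distinguish a ligand from a nearby stabilizing residue. The assignment needs direct evidence of coordination, such as an anaerobic structure of the cluster-bound wild type showing whether this sulfur contacts an iron.

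I would run the comparison but leave the ligand assignment open. If the hoped-for results appear, I would write: "After chemical reconstitution, the variant shows near-wild-type absorbance at 410 nm and retains about two-thirds of the activity. This cysteine is therefore not essential for activity under these conditions, but a role in cluster coordination is not excluded."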